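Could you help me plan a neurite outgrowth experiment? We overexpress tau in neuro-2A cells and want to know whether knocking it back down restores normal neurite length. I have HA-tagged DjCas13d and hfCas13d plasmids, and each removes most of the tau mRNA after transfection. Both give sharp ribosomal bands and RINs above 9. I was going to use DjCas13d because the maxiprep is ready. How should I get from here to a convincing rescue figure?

Settle the enzyme before measuring neurites. Plentiful tau mRNA can drive Cas13d to cut unrelated RNAs, which could change cell shape regardless of tau. Your sharp bands offer no reassurance, because DjCas13d can disrupt hundreds of genes without fragmenting rRNA. Even if hfCas13d later shows fragments, keep it in contention, as it is usually the cleaner of the two. Checking whether Cas13 depletes its own protein won't settle this either.

Here is the order I would follow.

1. Move both enzymes into one backbone design with 2A-mCherry. No guide should match mCherry, so that its loss reports bystander damage.
2. Cotransfect tau with each enzyme and either a tau guide or a non-targeting guide, four wells apiece. Keep the spacers the same, but give each enzyme its native direct repeat.
3. After 48 hours, image at a single exposure and measure tau mRNA.
4. Subtract background, then divide each enzyme's red signal with the tau guide by its red signal with the control guide. This is the deciding number. Provided knockdown is comparable, take the enzyme closest to one, and test the difference with the enzyme-by-guide term of a two-way ANOVA.
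5. Blot HA from the control wells. If the worse performer has less protein, your verdict stands. If it doesn't, titrate it down with filler DNA and retest.
6. If they tie, or the paper hinges on this, sequence triplicates against each enzyme's own control. Count genes up or down at least 1.4-fold at adjusted p below 0.1. Some will be real responses to losing tau.
7. Run the rescue with the winner and two independent tau guides, scoring neurites blind.

I expect hfCas13d to win, but the evidence covers few cell types and targets, and it can dim mCherry too. Show its reporter ratio beside the neurite lengths, and recheck if you move to virus.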